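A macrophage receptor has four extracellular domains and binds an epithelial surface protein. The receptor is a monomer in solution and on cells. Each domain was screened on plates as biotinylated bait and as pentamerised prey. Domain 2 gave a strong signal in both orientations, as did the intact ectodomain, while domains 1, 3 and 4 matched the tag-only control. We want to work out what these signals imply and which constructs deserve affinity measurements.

A well develops colour when prey remains attached through washing. Pentamerisation helps by letting several weak contacts hold at once, provided that each fragment presents a working binding surface.

If that surface depends on a receptor homodimer, cutting out a domain may disturb it, and five clustered copies need not recreate the pairing. This is one proposed reason why fragments of homodimers can fail on plates yet bind by surface plasmon resonance (SPR), and such negatives deserve retesting. This receptor is monomeric, so there was no dimer to lose. The usual reading follows: domain 2 is the candidate, and it goes forward with the intact ectodomain for routine SPR confirmation.

At equilibrium with monomeric partner at concentration C, association balances dissociation, so kon × C × (Rmax − R) = koff × R. Here R is the reference-subtracted response and Rmax its saturating value. Substituting KD = koff / kon gives R = Rmax × C / (KD + C). Fit both constructs over roughly 0.1 to 10 times the intact KD. Similar affinities place the main site in domain 2.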